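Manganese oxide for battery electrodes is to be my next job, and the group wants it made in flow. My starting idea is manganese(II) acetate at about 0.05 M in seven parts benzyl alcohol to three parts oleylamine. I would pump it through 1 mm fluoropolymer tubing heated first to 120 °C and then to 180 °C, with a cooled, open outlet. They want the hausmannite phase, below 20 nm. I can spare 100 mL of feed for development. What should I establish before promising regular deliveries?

I need to establish that the tube stays clear while making the right solid. With cerium acetate in these same liquids, ceria synthesis clogs the line unless water is fed too, and the water works despite boiling. I can't assume manganese shares either the problem or the cure. If it shares the problem, though, my single stream would stall, and dismissing water because of the temperature could cost me a useful option.

1. I'll check that the chemistry tolerates water, using small, vented, shielded preparations with and without it, adding the water before heating. If water ruins the product, I'll leave it out of the flow work.
2. I'll set aside two 40 mL portions of one feed and cut fresh tubing for each, so leftover deposits can't confuse the result. Each line will have 3 m at 120 °C, 3 m at 180 °C and 3 m for cooling.
3. I'll anchor the outlet in a vented receiver, behind a shield inside the fume hood.
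4. I'll pump the first portion alone at 3.5 mL/min.
5. I'll pump the second at 2 mL/min, meeting water at 1.5 mL/min in a room-temperature T-fitting. Both runs then have the same total feed rate and the same amount of precursor.
6. Throughout each run, I'll look for coated walls and falling output, and stop the pump and heating if the line blocks.
7. I'll wash and dry both products identically. Thermogravimetry will help correct the yields for retained material, diffraction will identify the phase, and electron microscopy will give the size.

If both lines plug, my next attempt will use a weaker feed or wider tubing. If the precursor alone runs freely and gives small enough hausmannite, I'll use that simpler setup. If only the run with water manages both, I'll make the deliveries with water boiling in the line.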